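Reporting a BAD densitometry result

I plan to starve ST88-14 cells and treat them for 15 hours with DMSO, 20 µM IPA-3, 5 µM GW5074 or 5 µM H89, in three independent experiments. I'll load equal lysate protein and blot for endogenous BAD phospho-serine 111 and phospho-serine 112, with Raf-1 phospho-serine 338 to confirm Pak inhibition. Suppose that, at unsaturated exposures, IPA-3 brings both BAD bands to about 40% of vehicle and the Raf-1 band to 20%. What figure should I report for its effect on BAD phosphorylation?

There is no total BAD blot in this design. A phospho-specific band reflects both how much BAD is present and what fraction of it is phosphorylated, and equal lysate loading does not separate the two.

Over a few minutes of treatment, you could reasonably assume that BAD abundance stayed steady. Fifteen hours of 20 µM IPA-3 in starved cells allows ample time for altered synthesis, degradation or cell death to change it. Both sites falling to the same 40% is what loss of BAD protein would produce, although it also fits reduced phosphorylation of both. The Raf-1 result is consistent with Pak inhibition, but it needs its own total protein blot and says nothing about BAD abundance.

The possible effect is as large as your whole result. If total BAD is unchanged, phosphorylation per molecule has fallen by 60%. If total BAD is 70% of vehicle, the fall is about 43%. If it is 40%, phosphorylation per molecule has not changed at all.

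Blot the same lysates for total BAD and total Raf-1, calculate each phospho-to-total ratio relative to DMSO, and give the mean and spread across the three experiments. Do this for GW5074 and H89 too. For now, you can report that IPA-3 lowered both phospho-BAD signals by about 60% per unit of lysate protein, but you cannot yet give a figure for its effect on the fraction of BAD phosphorylated.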